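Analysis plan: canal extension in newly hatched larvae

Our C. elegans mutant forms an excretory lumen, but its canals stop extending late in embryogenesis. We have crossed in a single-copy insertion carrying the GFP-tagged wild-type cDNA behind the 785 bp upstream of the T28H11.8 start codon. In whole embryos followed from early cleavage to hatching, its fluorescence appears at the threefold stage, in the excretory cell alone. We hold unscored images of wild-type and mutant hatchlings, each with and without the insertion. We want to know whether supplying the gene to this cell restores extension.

Rationale. A rescue can point to the wrong cell when its promoter is also active elsewhere while the gene is needed. This is a concern with pgp-12 and glt-3, whose reporters appear in other embryonic tissues despite their reputation as excretory drivers. Our construct uses the T28H11.8 fragment, and its own product has been followed in whole embryos across the relevant period and seen only in the target cell. We will therefore analyze this as an ordinary rescue, with no additional driver.

Procedure.

1. We will code the image files so that the scorer does not know the genotypes, and score without viewing the GFP channel.
2. We will include all newly hatched larvae whose canals can be traced, recording exclusions before decoding.
3. We will measure each posterior canal from the cell body to its tip and divide by the distance from the cell body to the anus. The two sides will be averaged to give one value per animal.
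4. We will compare wild-type animals with and without the insertion to check whether the construct itself alters the canals.
5. We will estimate rescue as the mean for mutants with the insertion minus the mean for mutants without it. We will report a 95% confidence interval, accounting for collection day, and show the wild-type values alongside.

Interpretation. If extension is restored, we will conclude that expression in the excretory cell is sufficient, supporting a cell-autonomous role. The methods will state that no expression was detected in other cells, since imaging has a detection limit.

If rescue is weak or absent, we will not infer that the gene acts elsewhere. T28H11.8 transcripts first appear several hours after the cell is born, so the construct might supply protein too late.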